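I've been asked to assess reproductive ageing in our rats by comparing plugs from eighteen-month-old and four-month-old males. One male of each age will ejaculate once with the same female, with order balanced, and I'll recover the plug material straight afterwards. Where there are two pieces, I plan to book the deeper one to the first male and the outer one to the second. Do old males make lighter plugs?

Both males deposit into one female before I weigh anything, so ownership needs checking. In bank voles, first-male material can stay through the second ejaculation, giving a mixed plug. When that splits, the cervical piece carries both males' protein and the rear piece only the second's. The deposits might fuse and fracture at a new place, or the later protein might just soak into the earlier plug. Unbroken plugs can be mixed as well. If rats behave similarly, I'd be entering young males' material under old males, and vice versa.

To check, I'd give one male per pair feed with half its lysine carbon-13 labelled for at least 40 days, and his rival matched unlabelled feed. After verifying full labelling in single matings, I'd digest both ends of every piece with trypsin for mass spectrometry. Mixed plugs would be counted but left out of the age comparison.

But ageing doesn't require a shared female. I'll rest each male at least seven days, mate him singly, and compare those plug weights.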